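When size leaks into a measurement, whatever is bigger can seem biologically different in other ways too. Older adults with less of certain proteins in their spinal fluid can show more apparent white matter damage on MRI. Enlarged brain cavities possibly inflate this link, by diluting the proteins and mixing fluid signal into the images. Adjusting for cavity volume probes this, although it may also remove real degeneration.

**Exercise**

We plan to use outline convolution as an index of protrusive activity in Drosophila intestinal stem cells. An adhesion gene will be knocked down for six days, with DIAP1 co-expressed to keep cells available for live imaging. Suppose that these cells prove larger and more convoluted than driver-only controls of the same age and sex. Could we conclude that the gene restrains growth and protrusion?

**Solution**

Cell area corresponds to cavity volume, and convolution to the damage signal. Anything that enlarges the experimental cells could make them look more protrusive, so the gene might be assigned two functions that it lacks.

The conclusion is therefore premature. Although included only for survival, DIAP1 can enlarge intestinal stem cells on its own, by an unknown mechanism, and large cells are more convoluted irrespective of genotype. Add age-matched DIAP1-only flies, and attribute to the knockdown only enlargement beyond theirs. Plot convolution against area, then compare the two DIAP1 groups at similar areas, with guts as replicates. Because growth could be part of the knockdown's true effect, present the unmatched comparison beside the matched one.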